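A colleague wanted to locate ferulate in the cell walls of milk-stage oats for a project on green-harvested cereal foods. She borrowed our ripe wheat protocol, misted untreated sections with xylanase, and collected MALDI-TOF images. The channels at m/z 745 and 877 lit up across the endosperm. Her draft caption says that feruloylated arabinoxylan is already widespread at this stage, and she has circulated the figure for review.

The caption is premature. If young oats are heavily acetylated, as young wheat is, these images may largely show the M+2 isotopes of acetylated fragments at 743 and 875, which routine TOF cannot distinguish from her targets. Oats may differ, so she should look for those peaks and for 42 Da ladders. If they are present, she should digest fresh sections with xylanase plus an acetylxylan esterase that spares ferulate. Alkali would remove both esters. The maps become credible when 743 and 875 vanish and 745 and 877 survive.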